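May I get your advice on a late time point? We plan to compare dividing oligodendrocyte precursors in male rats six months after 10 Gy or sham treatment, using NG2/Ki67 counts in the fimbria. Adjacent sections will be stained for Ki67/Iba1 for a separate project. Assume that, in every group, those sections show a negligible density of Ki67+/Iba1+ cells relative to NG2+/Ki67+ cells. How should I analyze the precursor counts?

Your counts arise wherever a cycling nucleus, marked by Ki67, sits inside a cell labeled for NG2. In adult male rats, that can include dividing microglia as well as precursors, and both can be branched. When microglia contribute appreciably, it is worth staining all three markers together and trying a count without the Iba1+ cells.

Under your assumption, the neighboring sections already settle this. The microglial contribution cannot exceed the total density of dividing Iba1+ cells, which is negligible in both irradiated and sham tissue. Even if every one labeled for NG2, your densities and their ratio would barely move.

Have someone blind to treatment count NG2+/Ki67+ cells in evenly spaced sections through the fimbria. Divide by the sampled volume to get one density per rat, then compare groups and give the irradiated-to-sham ratio with its confidence interval. Mention the adjacent Iba1 counts in your methods. There is no need to restain, so report the double-positive cells as dividing presumptive precursors.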